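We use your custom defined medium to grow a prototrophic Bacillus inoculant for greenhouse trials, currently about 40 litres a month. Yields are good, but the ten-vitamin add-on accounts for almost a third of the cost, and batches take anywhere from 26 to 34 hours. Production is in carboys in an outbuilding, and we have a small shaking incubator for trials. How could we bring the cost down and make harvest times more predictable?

You can probably drop the vitamin add-on, since a prototrophic Bacillus makes its own, and that would save almost a third of the cost. The variable harvest time most likely comes from temperature swings in the outbuilding, followed by differences in inoculum and aeration.

Test the saving first in your shaker, with three flasks each of full, one-tenth and no vitamins, through three successive 1:100 transfers to exhaust carryover. Compare time to harvest density and viable counts, plus spore counts if you rely on spores. Run this at both your intended production temperature and the coolest the carboys get, if the incubator allows, because a vitamin that makes no difference at the optimum can still speed growth in cooler conditions. That may not apply to your Bacillus, so check before paying to keep any. Then confirm with paired carboys in the outbuilding. If growth suffers, use the reduced dose or try biotin and thiamine alone. Yeast extract at about 0.5 g/L is a cheap fallback if the medium need not stay defined.

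For timing, put a temperature logger against a carboy, under insulation, for the next few batches. If the slow batches are the cold ones, you have your cause, and a few degrees is enough to explain your spread. An insulated cupboard with a thermostatic heater, or a water bath with an aquarium heater, can hold about 30°C cheaply. Warm the medium beforehand, since a full carboy takes hours to catch up.

If temperature does not track batch time, look at the starter. Grow each one from frozen stock in the shaker, and inoculate at 2 to 5% from late exponential phase at a consistent density, since old or sporulated starters give variable lags. Bacillus also needs plenty of oxygen, so keep fill volume and filtered airflow constant, and check for damp, blocked filters.

Sort out temperature before removing vitamins from production, so you can see what each change does. Harvest at a set density or spore percentage until the timing settles, and check the first vitamin-free batch on plants alongside your current product.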